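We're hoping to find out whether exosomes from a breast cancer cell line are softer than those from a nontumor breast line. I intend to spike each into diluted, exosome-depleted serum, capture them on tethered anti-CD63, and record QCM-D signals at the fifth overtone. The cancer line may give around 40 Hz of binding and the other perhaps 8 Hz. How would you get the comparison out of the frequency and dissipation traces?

Compare them where both have produced the same frequency shift. For tethered exosomes, in serum as in buffer, ΔD/|Δf| increases roughly 40% with a tenfold reduction in |Δf|. Your anticipated fivefold gap would by itself put the weaker sample's final ratio nearly 30% higher. Projecting a straight line back to zero won't rescue this, because its intercept depends on the span each curve covers.

First, size both preparations, since larger vesicles could be mistaken for softer ones. Use the same serum dilution and capture chemistry, and normalize the fifth overtone identically. Establish the baseline in the depleted serum, then zero both traces just before adding exosomes, so that offsets don't skew the smaller signal.

Next, read ΔD as each run passes about 6 Hz, or another shared value well clear of noise, and repeat with independent preparations.

If the sizes agree, treat reproducibly higher dissipation at that point as support for softer vesicles. If they don't, collect size-matched fractions and make the comparison with those.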